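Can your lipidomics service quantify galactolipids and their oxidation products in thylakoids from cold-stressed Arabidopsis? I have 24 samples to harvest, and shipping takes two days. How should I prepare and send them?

I'm an AI assistant and can't receive samples, but a plant lipidomics facility can do this by LC-MS/MS. The Kansas Lipidomics Research Center is a good place to enquire. Before harvesting, confirm coverage of MGDG, DGDG and their oxidised and acylated forms, including arabidopsides. Oxidised species usually get relative quantification because standards are scarce.

Unless the facility specifies otherwise, I'd send dried lipid extracts on dry ice.

1. Harvest at the same point in the light period, in small batches balanced across treatments. Keep stressed plants cold until grinding.
2. Isolate thylakoids immediately from 1 to 2 g of leaves, in dim light, using ice-cold 50 mM HEPES (pH 7.5), 330 mM sorbitol, 2 mM EDTA and 1 mM MgCl₂. Filter, spin at 3,000 g for five minutes, and wash without sorbitol. Don't freeze the leaves first, as thawing triggers lipid oxidation.
3. Reserve an aliquot for chlorophyll measurement, then quench the rest in isopropanol with 0.01% BHT at 75 °C for 15 minutes to inactivate lipases.
4. Extract with chloroform and methanol in glass tubes with PTFE-lined caps, adding the internal standards agreed with the facility.
5. Dry under nitrogen, cap under nitrogen and store at −80 °C. Keep half of each extract as a backup.
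6. Ship early in the week with four days' worth of dry ice. Include an extraction blank, a pooled quality control sample and a list of treatments and chlorophyll amounts.

The main risk is that grinding itself generates arabidopsides within minutes, which can swamp the cold response. Drop a few matched leaves straight into hot isopropanol at harvest to see how much the isolation adds. If you can, pilot this comparison before committing all 24 samples. Should the artefact be large, use whole-leaf extracts, since most leaf galactolipid is in the thylakoids anyway.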